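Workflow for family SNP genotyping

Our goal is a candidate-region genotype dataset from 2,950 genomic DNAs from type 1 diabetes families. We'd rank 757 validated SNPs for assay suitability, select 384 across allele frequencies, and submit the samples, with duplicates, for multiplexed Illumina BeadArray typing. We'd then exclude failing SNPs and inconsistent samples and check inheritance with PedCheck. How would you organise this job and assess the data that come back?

Multiplexed BeadArray typing uses allele-specific extension and ligation to distinguish alleles, then an address sequence directs each product to its own bead type. Each SNP is read on many beads and clustered separately. Could multiplexing cause miscalls that single-SNP assays would avoid? With validated, suitable SNPs, errors among accepted calls are typically well below 1%. Poor assays mostly reveal themselves through bad clusters or missing calls, and your duplicates and families expose others, so wholesale retyping is unnecessary.

Your plan is sound. Choose the 384 by design score, regional coverage and allele frequency, avoiding variants under the probes. Quantify DNA fluorometrically, normalise it to the facility's specification, and barcode the plates. Mix affected and unaffected relatives on each plate, and place duplicates on different plates.

When the data return, remove clearly failed samples, recluster, and inspect doubtful SNPs. Reasonable targets are sample and SNP call rates of at least 95–98% and duplicate concordance above 99.5%. Check Hardy-Weinberg proportions in founders, remembering that real disease associations can shift them.

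Then run PedCheck. Errors concentrated in one family suggest a sample swap or incorrect pedigree, while errors concentrated at one SNP suggest a bad assay or null allele. Resolve or exclude those, and set isolated inconsistencies to missing. Expect to retain most SNPs and samples, giving roughly a million genotypes, and release them with the exclusion log and quality statistics.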